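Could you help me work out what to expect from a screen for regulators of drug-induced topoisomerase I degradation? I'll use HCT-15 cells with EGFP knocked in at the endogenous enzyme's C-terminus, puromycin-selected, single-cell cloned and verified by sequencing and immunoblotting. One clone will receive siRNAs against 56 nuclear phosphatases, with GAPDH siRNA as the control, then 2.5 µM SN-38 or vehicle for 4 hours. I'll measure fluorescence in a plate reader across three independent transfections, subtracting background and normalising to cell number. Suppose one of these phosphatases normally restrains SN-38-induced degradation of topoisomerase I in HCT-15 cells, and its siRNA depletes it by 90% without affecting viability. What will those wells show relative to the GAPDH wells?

The signal starts as enzyme made from its own locus, with one EGFP per tagged molecule. SN-38 traps some of it on DNA, where it is ubiquitinated and destroyed by the proteasome over hours. The tag could disturb this, since the catalytic tyrosine lies near the C-terminus. However, GFP fusions of topoisomerase I generally remain nuclear, active and drug-responsive, and the same fusion is in every well. It would have to nearly abolish regulated degradation to erase your comparison, which is unlikely.

Next, fluorescence could be left behind when the enzyme is degraded. EGFP is tightly folded, and any that escaped the proteasome would still be counted. But proteasomes routinely destroy GFP along with its fusion partner, and partial escape would only shrink the difference. Enzyme that merely leaves the nucleoli, becomes SUMO-modified or stays trapped on DNA still fluoresces in the well, and you have no extraction step in which to lose it. Little cell loss is expected in four hours, and your normalisation covers that.

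Finally, the controls could degrade so much enzyme that a further fall disappears into background. That would require nearly complete loss by four hours. Substantial loss is plausible at 2.5 µM, but a remaining pool is more likely than exhaustion. As a rough illustration, if controls retain 50%, doubling the degradation rate leaves about 25%.

I would expect the phosphatase-depleted wells to show lower fluorescence per cell than the GAPDH wells after SN-38, because removing 90% of a restraint should speed degradation. Their vehicle wells should look similar to the GAPDH vehicle wells, unless the phosphatase also affects basal abundance. The hit will therefore appear as a lower SN-38-to-vehicle ratio than you get with GAPDH siRNA.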